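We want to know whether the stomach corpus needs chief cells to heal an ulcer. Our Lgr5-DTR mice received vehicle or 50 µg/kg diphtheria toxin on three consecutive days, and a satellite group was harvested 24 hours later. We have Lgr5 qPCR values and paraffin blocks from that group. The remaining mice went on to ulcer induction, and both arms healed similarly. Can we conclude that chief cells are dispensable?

First establish ablation by staining the satellite blocks for gastric intrinsic factor (GIF) and counting chief cells. The reason follows from what qPCR measures:

Bulk signal ≈ expressing cells × transcripts per cell.

Killing removes expressing cells, but it also raises stromal Rspo3, which probably induces Lgr5 in surviving gland and isthmus cells. Over three days, this can cancel the entire drop. Control-level Lgr5 therefore fits either failed or nearly complete ablation, and in situ hybridization detects the same induced transcripts.

Counting removes the per-cell term. Using vertical glands from matched regions, calculate for each mouse:

Depletion = 1 − (GIF+ cells per gland ÷ vehicle mean).

Start with 80–90% as a provisional threshold, refine it in a pilot, and confirm cell loss histologically. Evidence for the compensation is thin and varies between labs, so compare your counts with your Lgr5 values.

Only then interpret healing. Chief cells can recover within a week, so stain the healing tissue too before claiming that repair happened without them.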